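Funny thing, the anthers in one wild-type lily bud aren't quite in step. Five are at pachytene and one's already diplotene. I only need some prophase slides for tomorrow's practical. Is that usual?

Yes, that's usual. The six anthers in a lily bud keep roughly in step, but one can run a little ahead or behind, and pachytene and diplotene are neighbouring stages. You may also see a slight gradient along a single anther. Use them all, and your students get two stages from one bud.

Fix the remaining material today in fresh 3:1 ethanol and glacial acetic acid, keeping the diplotene anther in its own tube. A couple of hours will do, and overnight is fine. Move it to 70% ethanol in the fridge if you want to keep any for another class.

For each slide, cut off 1 to 2 mm of anther, squeeze the meiocytes into a drop of aceto-orcein or acetocarmine, and pick out the wall debris, which otherwise stops the cells flattening. Stain for about five minutes, add a coverslip, warm gently without boiling, and press straight down under filter paper without letting it slide. If the chromosomes are pale, stain for longer, and if the cytoplasm is too dark, draw a little 45% acetic acid under the coverslip. Each anther should give you several slides.

Slides made today will generally last until tomorrow if you seal the edges with nail varnish or rubber cement and refrigerate them in a humid box. Make a few spares, and note the position of a good patch on each so that nobody spends the practical hunting.

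If you'd like a wider range of prophase, take a bud a few millimetres shorter for leptotene or zygotene, and one slightly longer for diakinesis. Measure them against the bud you've just staged, since the lengths vary between cultivars, and check one anther from each before fixing the rest.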